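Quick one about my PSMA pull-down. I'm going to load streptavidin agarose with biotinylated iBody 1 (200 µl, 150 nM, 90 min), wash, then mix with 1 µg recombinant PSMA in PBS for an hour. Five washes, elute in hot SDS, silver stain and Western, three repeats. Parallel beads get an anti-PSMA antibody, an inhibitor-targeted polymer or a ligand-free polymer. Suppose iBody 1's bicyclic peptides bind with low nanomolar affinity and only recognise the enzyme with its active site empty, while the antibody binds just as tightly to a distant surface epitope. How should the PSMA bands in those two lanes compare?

The first consideration is capacity. The loading solution supplies 30 pmol of iBody 1, each carrying several peptides, while 1 µg of PSMA is roughly 10 pmol of subunits. Assuming a 200 µl binding volume, that gives up to 150 nM polymer against about 50 nM enzyme. With low nanomolar affinity and an hour of mixing, either probe should capture most of the PSMA, provided the enzyme is in a form it recognises.

The buffer undermines that condition. PSMA has two zinc ions in its active site, and phosphate binds there as a competitive inhibitor, with an inhibition constant of very roughly 0.1 mM. PBS contains about 10 mM phosphate, around a hundredfold above that value and some 200,000-fold above the enzyme concentration. Only about 1% of sites will therefore be empty at any moment. The antibody's distant epitope is unaffected, but iBody 1 needs that empty fraction.

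Phosphate exchanges quickly, so the probe can still trap free enzyme, but its apparent affinity weakens about a hundredfold, from a few nanomolar to a few hundred nanomolar. That exceeds the available probe concentration, so capture falls from nearly complete to perhaps a third or less. Association also slows, and five washes in PBS would remove more because dissociated enzyme rebinds poorly. Multivalent binding to the PSMA dimer may recover some signal, which makes the exact loss uncertain. The inhibitor-targeted polymer could still work if its ligand binds tightly enough to outcompete phosphate, so that lane would not vouch for the buffer.

The antibody lane should show a strong PSMA band at roughly 90–100 kDa, and the iBody 1 lane a clearly weaker one, possibly near the ligand-free background on silver stain, despite their equal intrinsic affinities. Binding and washing should be done in Tris- or HEPES-buffered saline, with phosphate also removed from the PSMA stock. The bands should then be comparable, and a parallel PBS sample would confirm the cause.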